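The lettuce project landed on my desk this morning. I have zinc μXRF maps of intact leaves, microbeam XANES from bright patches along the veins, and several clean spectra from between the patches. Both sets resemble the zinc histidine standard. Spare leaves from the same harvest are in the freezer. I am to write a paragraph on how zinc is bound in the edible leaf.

I am tempted to write "histidine throughout," but why are the between-patch spectra so clean? A microbeam needs plenty of zinc, so those spots may be moderately enriched themselves. Their likeness to the patches tells me nothing about the faint tissue, which could hold most of the zinc on another ligand.

What I need is a comparison of the patches with bulk XANES. I will have the spare leaves measured frozen, since grinding them fresh could mix zinc with vacuolar acids. I will fit everything with one energy calibration and one set of standards, then see whether any mixture of the point spectra reproduces the bulk. A failure would suggest a missed pool or a preparation artifact, and a broad beam on an intact leaf would help me tell which.

Meanwhile, I can place each point on the map's intensity histogram, allowing for thicker veins, and label its loading. My paragraph about the leaf will rest on the bulk fit. Until then, I can describe only the measured spots and must call whole-leaf speciation undetermined.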